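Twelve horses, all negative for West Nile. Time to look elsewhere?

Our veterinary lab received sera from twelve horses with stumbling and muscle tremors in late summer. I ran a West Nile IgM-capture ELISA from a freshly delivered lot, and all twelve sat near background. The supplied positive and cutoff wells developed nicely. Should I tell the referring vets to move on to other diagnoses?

Not yet. Rerun them beside a known negative and a horse serum independently confirmed to contain West Nile IgM, preferably a reliable weak positive.

Some manufacturers make their controls from biotinylated IgM, which picks up the streptavidin-enzyme directly. Those wells develop even with dead antigen or detection antibody, while every infected horse looks negative. I don't know whether yours does this, so ask the supplier.

Believe your negatives only when the confirmed serum comes up positive on the same plate. Otherwise, send the samples to a veterinary reference laboratory.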